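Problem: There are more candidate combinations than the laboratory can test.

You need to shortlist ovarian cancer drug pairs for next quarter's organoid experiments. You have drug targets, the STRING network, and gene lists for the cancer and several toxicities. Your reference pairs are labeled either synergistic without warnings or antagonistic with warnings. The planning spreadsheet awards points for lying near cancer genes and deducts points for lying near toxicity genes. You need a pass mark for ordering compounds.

The deduction for lying near toxicity genes is likely to penalize the pairs you want. By raw shortest-path separation, synergistic, unflagged pairs tend to be nearer to both kinds of gene. Replace the score before choosing a pass mark.

1. Retain STRING edges scoring above 400, and column-normalize the adjacency matrix to obtain W.

2. Pool each pair's targets as seeds, sharing probability equally among them in p₀. Iterate p ← 0.5Wp + 0.5p₀ until it converges.

3. Remove the seeds and sort the remaining probabilities. Keep genes above the elbow, the point farthest from the line joining the curve's ends.

4. Run positive-tailed, preranked enrichment against separate disease and toxicity sets of 5–500 genes. Save the normalized enrichment scores.

5. Within training folds, compare the reference groups by rank-sum tests, looking in both directions. Retain disease sets that score higher in synergistic pairs and toxicity sets that score higher in flagged pairs. General toxicity and liver injury are likely candidates. Cardiotoxicity and neurotoxicity may stay reversed, so inspect their overlap with disease genes.

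6. Still within training folds, choose each set's cutoff to maximize balanced accuracy. A disease set votes +1 above its cutoff and −1 below it, and a toxicity set votes the opposite way.

7. Average the votes within each category, then average the two categories. Shortlist pairs with positive scores.

Before ordering, check specificity on held-out ovarian pairs. Roughly half of new adverse pairs may slip through, and a model for a single cancer can miss them all.

Passing does not establish safety, because these labels confound synergy with the absence of warnings. Support also rests mainly on generic warnings, kinase inhibitors, and taxanes, so check the directions against labeled pairs before including other drug classes.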